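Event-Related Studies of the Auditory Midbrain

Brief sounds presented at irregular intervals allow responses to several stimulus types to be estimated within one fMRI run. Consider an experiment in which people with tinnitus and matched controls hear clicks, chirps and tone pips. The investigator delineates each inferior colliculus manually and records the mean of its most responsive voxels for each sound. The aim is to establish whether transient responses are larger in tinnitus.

An increase measured this way may disappear under a common template, because boundaries can influence patients' amplitudes more than controls'. Matching participants does not prevent this.

Cross two boundaries, blinded manual and atlas, with two rules for choosing the top 10% of voxels: per-sound t-statistics and a single omnibus F-test. Estimate the group difference and confidence interval all four ways. Under each rule, test whether manual-minus-atlas amplitudes differ between groups.

Boundaries appear to matter most, although evidence is sparse and favors neither kind. Conclude firmly only when direction and approximate magnitude agree across boundaries.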